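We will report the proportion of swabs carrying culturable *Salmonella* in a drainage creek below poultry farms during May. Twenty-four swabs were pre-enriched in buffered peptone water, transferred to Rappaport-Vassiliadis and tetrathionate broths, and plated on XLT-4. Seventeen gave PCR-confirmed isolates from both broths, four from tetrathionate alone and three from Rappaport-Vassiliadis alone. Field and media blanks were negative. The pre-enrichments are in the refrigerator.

The usual approach scores swabs from the two broths alone, which can undercount because both may miss *Salmonella* that grows when the pre-enrichment is streaked directly onto XLT-4. That problem arises only for swabs negative in both broths. Here, all twenty-four gave a confirmed isolate from at least one, so plating the stored cultures could change no score. We will use the broth results as usual, count a swab as positive if either broth yielded an isolate, and report 24 of 24 swabs positive for this creek in May.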